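A flat calcium entry trace, from cells that still fire calcium spikes: that detail stays with me from my reading on ORAI channel mutants. An unmeasurably small inflow probably keeps their stores topped up, since cells lacking the channels entirely soon fall quiet.

Then there is the chloride channel engineered to hold one of its two gates open. That gate keeps shutting anyway, and its closures get charged to the other gate. Both times, something thought eliminated is still in the data.

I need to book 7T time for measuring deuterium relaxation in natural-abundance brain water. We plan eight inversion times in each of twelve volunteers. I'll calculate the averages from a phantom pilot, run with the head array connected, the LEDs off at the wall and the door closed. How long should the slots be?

My calculation treats a switched-off source as gone, so any remnant would be counted as unavoidable. Like the mutations, the wall switch may do half the job, probably leaving drivers energised. I'd charge their interference to thermal noise and book too much time.

Before booking, I'll have facilities identify the lighting breaker and approve its use with safety systems running. The pilot needs repeated noise scans with lights on, wall-off and breaker-off, as only isolation exposes what the first two share. Averaging scales with noise squared, so a 20% excess would stretch 25 minutes to 36. Unless the wall switch is equally quiet, I'll size the slots from breaker-off noise and run every session that way.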